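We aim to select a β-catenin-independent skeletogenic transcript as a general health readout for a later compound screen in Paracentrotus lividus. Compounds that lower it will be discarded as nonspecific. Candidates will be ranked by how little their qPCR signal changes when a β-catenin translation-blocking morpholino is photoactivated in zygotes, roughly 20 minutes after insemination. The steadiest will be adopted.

**Qualification before ranking.** Stability under the proposed treatment cannot qualify a candidate. Skeletogenic genes depend on β-catenin but remain near control levels after this release, even with most embryos animalized. Adopting one could make the screen discard compounds that really act on the pathway.

**Required data.** We will inject plain morpholino into unfertilized eggs, confirm loss of both *tbr* and *foxA*, and compare each candidate with controls by qPCR and in situ hybridization. Samples will be taken at 10 and 15 hours at 18°C. Any candidate lost in these embryos will be excluded, regardless of its stability after photoactivation.

**Scope.** Morpholino timings will not be used to schedule compounds that act on existing protein.

**Selection.** Only transcripts unchanged in both level and pattern under the pre-fertilization block will be ranked. Since that block removes skeletogenic expression, we expect to lose the present candidates. If none passes, we will seek the readout outside that lineage and hold it to the same test.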